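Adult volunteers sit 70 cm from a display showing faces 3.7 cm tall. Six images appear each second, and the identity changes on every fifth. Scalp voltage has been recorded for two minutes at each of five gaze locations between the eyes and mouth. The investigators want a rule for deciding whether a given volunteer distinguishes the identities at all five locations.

These faces subtend just 3°, small enough to weaken identity responses sharply while leaving the general 6 Hz response detectable.

Identity changes recur at 1.2 Hz, so their signal falls at its harmonics. Sum these over pooled occipitotemporal channels, excluding multiples of 6 Hz, which every image drives. Neighboring bins estimate noise, giving z = (summed amplitude − noise mean)/noise SD, with detection above 1.64.

Shrinking faces reduces the numerator while background noise remains. The chance p of passing one test therefore drops to roughly 0.6. Five independent tests would all succeed with probability p^5, about 8%. Because one person's results are correlated, expect somewhat more, around one adult in seven. Mixed outcomes thus need not indicate preferences, though fixation differences do not evidently vanish either.

The remedy is to raise p, which plateaus at nearly 0.9 around 6.7°. Record again with height 2 × 70 × tan(3.35°), or 8.2 cm. If limited to one location, use just below the nasion, a provisional compromise to verify through repeat recordings.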